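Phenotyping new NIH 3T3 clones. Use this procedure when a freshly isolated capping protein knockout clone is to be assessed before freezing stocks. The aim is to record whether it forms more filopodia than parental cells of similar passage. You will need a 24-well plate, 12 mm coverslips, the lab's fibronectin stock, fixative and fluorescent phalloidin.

1. Prepare poly-L-lysine coverslips as well as fibronectin ones. These knockouts show numerous filopodia on poly-L-lysine, whereas fibronectin yields extra stress fibers and focal adhesions and makes a good clone look negative.
2. Seed clone and parent on both, matching serum and timing, so the comparisons are fair.
3. Film a few cells to confirm outgrowth, because retraction fibers mimic filopodia.
4. Wash, fix and stain gently, because knockouts lift off poly-L-lysine easily.
5. Compare counts within each coating. One clear excess is sufficient, so log it as positive with its coating.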